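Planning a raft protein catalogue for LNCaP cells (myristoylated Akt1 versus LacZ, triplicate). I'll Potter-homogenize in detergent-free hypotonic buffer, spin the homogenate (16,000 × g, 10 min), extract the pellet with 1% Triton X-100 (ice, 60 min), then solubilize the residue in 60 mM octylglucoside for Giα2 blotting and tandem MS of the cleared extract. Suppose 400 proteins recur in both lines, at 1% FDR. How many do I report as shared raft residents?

Without a low-speed clearing spin, nuclei pellet with the membranes at 16,000 × g. Cold Triton leaves much chromatin, nuclear matrix and cytoskeleton insoluble, and octylglucoside can then release some associated proteins. Nuclei hold far more protein than rafts, so even slight leakage matters. Both lines share this contamination, making it recur reliably. The 1% FDR controls identification errors only, and Giα2 shows raft recovery without establishing purity.

Remove nuclei first (about 500–1,000 × g), float the Triton-resistant membranes on a density gradient, blot for lamins and histones, and test candidates for cholesterol dependence.

For now, report 400 shared proteins in the Triton-insoluble, octylglucoside-soluble fraction. The number of raft residents is undetermined.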